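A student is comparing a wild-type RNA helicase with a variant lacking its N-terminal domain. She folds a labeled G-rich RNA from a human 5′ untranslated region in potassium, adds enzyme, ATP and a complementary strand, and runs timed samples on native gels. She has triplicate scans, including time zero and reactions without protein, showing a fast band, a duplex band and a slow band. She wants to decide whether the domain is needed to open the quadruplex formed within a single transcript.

**1. Can she assign the domain's role by comparing duplex yields?**

She cannot. The slow band may be an intermolecular quadruplex, which gives the same duplex as the intramolecular fold. It could supply all the product, so the proteins could differ in yield although neither opens the fold she cares about.

**2. What should she compare instead?**

She should compare loss of the intramolecular band. First she identifies intramolecular (M), duplex (D) and intermolecular (H) bands using folded RNA alone, a duplex marker and lithium-annealed RNA, in which H should diminish. She divides each by its lane total, M + D + H plus any other RNA, and plots all fractions over time. With m as the intramolecular fraction, unfolding is U(t) = 1 − m(t)/m(0).

**3. Which outcome would show that the domain is needed?**

Across replicates, wild type must lower m beyond the protein-free control while the variant does not. If neither does, this substrate cannot answer her question. She should report no detectable intramolecular unfolding and check both proteins on a less stable, two-tetrad quadruplex.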